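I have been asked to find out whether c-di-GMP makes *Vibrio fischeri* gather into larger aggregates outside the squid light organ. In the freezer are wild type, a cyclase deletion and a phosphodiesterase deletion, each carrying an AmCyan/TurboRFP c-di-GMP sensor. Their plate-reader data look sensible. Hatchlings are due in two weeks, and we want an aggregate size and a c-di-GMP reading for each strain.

My phosphodiesterase mutant should express the sensor most, which could loosen its aggregates in squid despite normal behavior in broth. That would spoil both measurements, whichever channel I outline. I'll build constitutive GFP-only versions of all three strains and take every size from those, using separate hatchlings at matched dose and time. Then I'll compare area, number and compactness between versions, starting with that mutant. Only matching strains get an in-host sensor reading; the rest I'll report as not reliably measurable. Evidence for this disruption is thin, so my comparison decides.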